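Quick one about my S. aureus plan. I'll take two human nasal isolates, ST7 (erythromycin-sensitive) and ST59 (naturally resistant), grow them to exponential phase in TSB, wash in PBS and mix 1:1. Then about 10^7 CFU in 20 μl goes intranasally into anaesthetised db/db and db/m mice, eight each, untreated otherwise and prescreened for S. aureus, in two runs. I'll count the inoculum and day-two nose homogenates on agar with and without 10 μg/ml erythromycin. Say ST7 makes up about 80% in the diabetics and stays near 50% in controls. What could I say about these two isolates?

Let's write down what we measure. ST59 grows on erythromycin, and ST7 is the total minus that count. Moving from 50:50 to 80:20 gives a competitive index of about four in diabetics, against one in controls.

Could resistance itself decide the result? No antibiotic is given, and a fixed fitness cost would appear in both groups. A cost specific to diabetic mice would still be a real property of this naturally resistant isolate, although it would prevent us from crediting the lineage.

Could ST59 simply plate poorly on erythromycin? The inoculum checks this for broth-grown cells, but nasal cells may be more stressed, so that error needn't cancel. The db/m noses are the better comparison. To turn a true 50% into 20%, we would have to miss 60% of ST59 specifically in diabetics. That is unlikely for a robustly resistant isolate, and patching colonies from drug-free plates would reveal it.

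Resident bacteria could also differ between genotypes, and sensitive ones would inflate our subtraction. They would need to outnumber S. aureus about 1.5 to one on the diabetic plates and go unrecognised. Counting only identified S. aureus colonies, conveniently on chromogenic agar, deals with that.

So we can say that this ST7 isolate has a roughly fourfold competitive advantage over this ST59 isolate in db/db noses at day two, with no evident advantage in controls. Absolute counts will help show whether ST7 gained or ST59 declined. We cannot yet generalise to either lineage, or separate high glucose from obesity and defective leptin signalling.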